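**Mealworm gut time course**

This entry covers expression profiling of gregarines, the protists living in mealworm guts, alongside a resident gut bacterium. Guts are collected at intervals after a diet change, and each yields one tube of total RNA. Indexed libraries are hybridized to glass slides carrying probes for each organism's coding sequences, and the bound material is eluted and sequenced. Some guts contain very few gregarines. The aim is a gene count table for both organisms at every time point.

Reads come from whatever remains on the slide after washing, which can include much eukaryotic rRNA even when bacterial eluates are about 90% coding.

1. Divide each extract unless material is limiting. Use poly(A)-selected RNA for gregarines, because probes alone may not exclude rRNA. Use total RNA for the bacterium, whose messages selection would lose.
2. Match probes to the counting annotation, since unprobed genes drop out. Screen out rRNA matches, but do not rely on this to stop carryover.
3. Set depth to wanted counts / (target-mapped fraction × coding fraction), plus a margin for duplicates. Assume gregarine coding fractions near 0.5 with selection and 0.2-0.3 without it. Choose low values for sparse guts, which fare worst.
4. Test the sparsest gut first, because these figures have thin support and other laboratories' findings vary. Map to all organisms jointly and measure target, coding, multimapping and rRNA shares. Retain multimappers, since rRNA loci are repeated.
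5. Revise the depth, and consider remaking unselected libraries if rRNA dominates. Subsample the final data to confirm that weak genes have stopped accumulating.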